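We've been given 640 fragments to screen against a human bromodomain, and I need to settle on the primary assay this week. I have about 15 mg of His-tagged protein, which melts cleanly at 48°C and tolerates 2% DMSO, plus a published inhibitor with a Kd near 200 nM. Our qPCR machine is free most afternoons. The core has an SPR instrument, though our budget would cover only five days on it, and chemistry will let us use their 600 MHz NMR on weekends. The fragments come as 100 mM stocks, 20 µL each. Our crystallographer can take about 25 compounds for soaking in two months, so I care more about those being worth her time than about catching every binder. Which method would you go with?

I'd use ligand-observed NMR as the primary screen and save SPR for confirmation. Thermal shift is cheaper, but weak fragments often barely move the Tm, whereas NMR detects millimolar binding and lets you test displacement in the same tube.

Make 80 pools of eight at 200 µM each, giving 1.6% DMSO, with 10 µM protein in phosphate buffer. At 500 µL per sample, that uses about 6 to 7 mg of a typical bromodomain. Run WaterLOGSY and CPMG, since STD is less sensitive with such a small protein, then add 20 to 30 µM inhibitor and repeat on pools with hits. Allow three weekends, including individual spectra to identify those hits.

Pilot a few pools first, ideally with a known weak binder. DMSO itself occupies the acetyl-lysine pocket, so keep it low and matched, and suppress its signal if your stocks aren't deuterated.

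Take the best 50 or so displaced fragments to SPR for concentration series, checking surface activity with your inhibitor. Choose 25 that are soluble, chemically varied and give sensible stoichiometry.

If the pilot disappoints or there's no sample changer, run duplicate thermal shifts at 1 mM and confirm by NMR competition. Either way, ask your crystallographer to soak the inhibitor now to check that the pocket is accessible.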